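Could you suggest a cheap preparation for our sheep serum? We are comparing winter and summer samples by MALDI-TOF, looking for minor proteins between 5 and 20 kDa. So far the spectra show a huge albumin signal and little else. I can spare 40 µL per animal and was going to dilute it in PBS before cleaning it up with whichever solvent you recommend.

Replace the PBS with pure water. Mix 40 µL of serum, 40 µL of water and 120 µL of acetonitrile, giving 60%. This precipitates abundant proteins while small ones can remain soluble. Added salt makes your targets precipitate sooner, and a gentler 50% leaves more albumin. Skip urea, as acetonitrile already partly denatures proteins. Bath-sonicate for 10 minutes at 20 °C, spin for 10 minutes at 12,000 × g, and dry the supernatant. Evidence for this window is limited, so first check both pellet and supernatant for your targets.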